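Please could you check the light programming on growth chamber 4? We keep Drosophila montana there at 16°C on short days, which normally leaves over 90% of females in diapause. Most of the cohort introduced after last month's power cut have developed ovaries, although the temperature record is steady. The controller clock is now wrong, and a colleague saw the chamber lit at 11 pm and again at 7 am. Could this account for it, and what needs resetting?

Yes, it could. I can't access the controller, but I suspect the power cut left it on long days or constant light, which would prevent diapause at 16°C. A shifted clock alone preserves day length and could also explain both sightings, although room light leaking in during the chamber's night could then lengthen the day.

- Photograph the settings, then reset the date and time, checking AM/PM.
- Re-enter your usual short-day programme, cancel any manual override and check the backup battery.
- Log light inside for 48 hours. If it ignores the schedule, have the relay checked and move flies to another chamber.

Restart with newly eclosed females and dissect a sample at three weeks, expecting over 90% diapause again. Flag everything housed there since the cut.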